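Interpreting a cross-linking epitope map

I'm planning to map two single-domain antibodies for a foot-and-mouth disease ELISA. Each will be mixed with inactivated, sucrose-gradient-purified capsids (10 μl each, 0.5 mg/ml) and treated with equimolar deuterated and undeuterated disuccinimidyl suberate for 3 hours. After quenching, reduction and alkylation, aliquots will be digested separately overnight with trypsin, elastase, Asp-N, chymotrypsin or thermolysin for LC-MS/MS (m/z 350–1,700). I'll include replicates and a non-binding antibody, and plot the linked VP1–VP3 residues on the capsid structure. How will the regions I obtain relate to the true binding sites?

Disuccinimidyl suberate joins nearby reactive groups, mainly lysine amines and amino termini, and less readily serine, threonine and tyrosine. Its spacer is about 11 Å long, so with side chains and flexibility, linked alpha carbons can lie up to roughly 25–30 Å apart. An antibody-to-capsid link therefore marks a residue in or near the footprint. The light and heavy reagent pair gives doublets that identify linker-containing peptides, while replicates and the non-binding antibody screen out chance links.

Could parts of VP1–VP3 go undetected and skew the map? That would be a reasonable worry with trypsin alone, which can leave peptides too long or too short to identify. Here, five separate digests cut at basic, acidic, aromatic and small or hydrophobic residues, producing overlapping peptides from reduced, alkylated proteins only a little over 200 residues long. A stretch missed in one digest will usually appear in another, and multiply charged linked peptides generally fit your m/z window. An individual link may be missed, but losing a whole binding region in all five digests is unlikely.

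The regions you obtain should therefore overlap or closely border the true binding sites. On the capsid structure, expect each antibody's reproducible links to cluster around a surface patch, possibly spanning more than one protein. This will locate each epitope at the level of loops or patches, with the linked residues marking its neighbourhood without necessarily being contacts themselves.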